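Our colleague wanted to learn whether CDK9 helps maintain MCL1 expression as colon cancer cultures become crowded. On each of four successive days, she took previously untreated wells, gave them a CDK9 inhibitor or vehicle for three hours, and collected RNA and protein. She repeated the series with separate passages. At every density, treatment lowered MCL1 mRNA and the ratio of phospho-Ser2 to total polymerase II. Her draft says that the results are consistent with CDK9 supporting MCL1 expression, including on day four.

On review, her interpretation stands. The day-four result would be hard to interpret if those cells had been in inhibitor since day one. During extended treatment, MCL1 mRNA can return to control levels or beyond within a day, even with Ser2 phosphorylation suppressed. In some systems the phosphorylation itself eventually comes back.

However, she started with untreated wells every time. Day four describes the age of the culture, and its exposure was still three hours. Every RNA measurement is therefore an early response, accompanied by evidence that the target was inhibited. There is no need to add an experiment on adaptation.

She should complete the analysis as planned. That means normalising MCL1 to reference RNAs that are stable across treatment and density, subtracting the same-day vehicle ΔCt, and reporting 2^(−ΔΔCt) with passages as the replicates. The legend should give the exposure time. Her phrase "consistent with" should also stay, since one compound cannot exclude effects on other kinases or prove that regulation is direct.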